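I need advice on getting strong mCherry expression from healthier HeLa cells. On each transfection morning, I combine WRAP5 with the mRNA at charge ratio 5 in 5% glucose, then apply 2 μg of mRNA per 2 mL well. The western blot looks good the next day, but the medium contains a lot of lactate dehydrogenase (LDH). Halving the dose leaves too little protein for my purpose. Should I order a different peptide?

Fresh particles may be the harshest form of your current recipe, so try aging them first. Store a batch, already mixed, at 4 °C for about 30 days. Reserve unmixed peptide and frozen mRNA, then compare aged and fresh particles at your full dose on one plate and one blot. Calculate percent toxicity from LDH as 100 × (treated − untreated) ÷ (fully lysed − untreated). Switch if toxicity falls, ideally well below 20%, while mCherry remains adequate. If both signals collapse, suspect lost material. Evidence is limited, so the size of the benefit is uncertain.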